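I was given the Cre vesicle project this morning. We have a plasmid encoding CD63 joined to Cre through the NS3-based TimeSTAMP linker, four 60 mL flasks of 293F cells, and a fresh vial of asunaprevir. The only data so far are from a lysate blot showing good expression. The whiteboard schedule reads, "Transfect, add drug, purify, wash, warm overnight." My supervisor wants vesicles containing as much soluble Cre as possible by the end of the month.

What I need is Cre that has already come off its anchor by harvest. The whiteboard assumes that cutting restarts after washing, but vesicles made in asunaprevir stay almost wholly uncleaved, even after days of warmth. Trapped drug might be why, although that is unproven.

Will I lose the Cre before sorting if I leave the protease active? I may lose some, but cleavage seems slow enough for part of the fusion to get aboard first.

So two flasks get the construct with no drug at any stage. The third gets 3 µM as my uncleaved reference, and the fourth expresses unanchored Cre. I will harvest at about 48 hours, purify, and freeze straight away. Then I will blot lysates and equal particle numbers, judging by free Cre near 38 kDa per particle.

The evidence for this is only a limited set of blots, so I will compare one aliquot before and after 24 hours at 37 °C. If free Cre is scarce, I need a new batch, preferably with a DnaB mini-intein linker carrying C1A and S155D.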